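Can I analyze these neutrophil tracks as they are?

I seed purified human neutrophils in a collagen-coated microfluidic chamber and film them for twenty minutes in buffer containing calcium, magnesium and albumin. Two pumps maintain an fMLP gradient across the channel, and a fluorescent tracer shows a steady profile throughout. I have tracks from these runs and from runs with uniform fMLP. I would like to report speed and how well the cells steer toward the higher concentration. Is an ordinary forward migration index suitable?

Yes, the ordinary analysis suits your experiment.

Recording in buffer becomes a problem when thrombi are supposed to supply the directional signal. Neutrophils crawl upstream around thrombi that are growing in flowing whole blood, probably by following attractants the thrombi keep releasing. Removing the blood leaves even healthy cells slower and without that preference.

In your chamber, the pumps supply the attractant, and the tracer shows that the gradient lasts for the whole movie. Your signal does not depend on thrombus growth, so you have no reason to add blood.

For each track, divide net displacement along the gradient by total path length. This is the forward migration index, with positive values indicating movement toward more fMLP. Calculate speed as path length divided by elapsed time. Keep displacement along the flow separate, and exclude cells that detach and drift, using the same rule in every run.

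Summarize both measures per donor and compare the gradient runs with the uniform runs. A consistently positive index above the uniform control supports chemotaxis.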